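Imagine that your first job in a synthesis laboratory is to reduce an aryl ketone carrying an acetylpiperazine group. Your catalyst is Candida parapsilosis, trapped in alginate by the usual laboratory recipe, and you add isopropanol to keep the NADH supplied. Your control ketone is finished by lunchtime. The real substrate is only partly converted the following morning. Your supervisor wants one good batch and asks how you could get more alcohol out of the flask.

Look at the bath in which you made those beads. You almost certainly used calcium chloride and thought of it as just a setting agent. But the ion also affects catalysis, which your quick control would never reveal. On a sluggish ketone, switching to zinc can add ten or more percentage points of conversion.

So divide your slurry, and drip it into chilled zinc chloride and calcium chloride, each at 2% w/v. Give both 12 hours, then three Tris washes. Shake equal bead loads with 10 mM ketone and 4% isopropanol at 30 °C, sample at 2, 4, 8 and 24 hours, and check enantiomeric excess.

You may object that zinc is toxic. However, one zinc-containing enzyme can both reduce your ketone and recycle NADH from isopropanol, so you may hardly need living cells. That explanation is unproven, and experience covers only one strain, which is why you keep the calcium flask. Don't assume it carries over to glucose feeding.

You pay for zinc when you recycle the beads many times, because they fade faster. For your one batch, try zinc first.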